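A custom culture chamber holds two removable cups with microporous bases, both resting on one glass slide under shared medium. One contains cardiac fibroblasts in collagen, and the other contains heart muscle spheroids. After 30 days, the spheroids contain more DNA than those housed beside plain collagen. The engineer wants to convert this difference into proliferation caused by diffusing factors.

The assay counts all DNA present. Controls yield C, while exposed spheroids yield R + F, where R is recipient DNA and F comes from incoming fibroblasts. The measured difference is therefore

Δ = (R − C) + F.

Reading Δ as recipient growth assumes F = 0. Yet fibroblasts can reach neighboring compartments in around three weeks, possibly along the floor. Observations are sparse and vary between labs, so test this chamber directly.

One total cannot determine two unknowns. Hence, label the fibroblasts stably beforehand, image the spheroids before rinsing, and search them and their coatings for the label, using source gel and unexposed spheroids as controls.

Subtracting F is insufficient, because contact could also change R. Therefore, inspect the slide and cups weekly, report the fraction of chambers with crossover, and calculate Δ with and without them. An empty cup can reveal migration but cannot establish F = 0 elsewhere.

Filtered conditioned medium makes F zero by design, so a gain there supports diffusing factors. Without verification, contact remains unexcluded.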